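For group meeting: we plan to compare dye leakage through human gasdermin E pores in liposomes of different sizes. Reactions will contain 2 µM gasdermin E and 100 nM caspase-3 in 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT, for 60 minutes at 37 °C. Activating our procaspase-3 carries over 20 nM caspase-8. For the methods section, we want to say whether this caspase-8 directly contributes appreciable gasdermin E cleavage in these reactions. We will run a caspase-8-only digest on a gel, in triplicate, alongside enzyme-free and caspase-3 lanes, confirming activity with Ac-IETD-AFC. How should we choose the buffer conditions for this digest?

The sentence we want to write concerns what 20 nM caspase-8 does in our leakage reactions, so we should think about the state it is in there. Caspase-8 needs to be a dimer to work, and at low concentration in ordinary saline some of it can dissociate. A buffer rich in citrate would favour dimers and raise activity. That would help if we were asking whether it can ever cut gasdermin E, but our carried-over enzyme gets no such assistance. Any activity lost in HEPES and NaCl is part of the answer.

Could that buffer give us a meaningless blank, though? A pH of 7.4 suits caspases, and 2 mM DTT keeps the catalytic cysteine reduced. Ac-IETD-AFC will show whether the enzyme is active, while the caspase-3 lane will show that our gasdermin E is cleavable and its fragments visible. Together with the enzyme-free lane, those make an absence of cutting interpretable.

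The digest also leaves out two things the real mixture contains. Liposomes mainly take up the N-terminal fragment after cleavage, whereas the cut itself happens on soluble protein, so their absence is unlikely to hide an appreciable contribution. Caspase-3 can process caspase-8, but ours is already active enough to have matured the procaspase, and further clipping would not substitute for dimerisation. Competition from a fivefold excess of caspase-3 should, if anything, leave caspase-8 less substrate than it has alone.

As for sensitivity, 2 µM gasdermin E is roughly 0.1 mg/ml, so an ordinary load gives us one or two micrograms per lane. We might miss trace cleavage, but should see any amount that matters beside the caspase-3 digest, and our claim goes no further than that.

So we will use the reaction buffer unchanged, 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT, with 20 nM caspase-8 and 2 µM gasdermin E for 60 minutes at 37 °C. We have little doubt that this settles the point for the methods section.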